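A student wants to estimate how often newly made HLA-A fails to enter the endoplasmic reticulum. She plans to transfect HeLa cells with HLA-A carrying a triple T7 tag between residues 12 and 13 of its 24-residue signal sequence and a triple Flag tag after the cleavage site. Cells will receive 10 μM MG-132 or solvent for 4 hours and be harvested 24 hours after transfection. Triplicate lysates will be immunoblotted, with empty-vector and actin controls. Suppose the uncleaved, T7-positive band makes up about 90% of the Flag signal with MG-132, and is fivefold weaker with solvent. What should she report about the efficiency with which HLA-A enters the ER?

The main concern is where the T7 tag sits. Residues 12 and 13 lie within the leucine-rich hydrophobic core of the HLA-A signal sequence, which signal recognition particle and Sec61 must recognise. A triple T7 tag inserts more than 30 largely polar residues, splitting that core into two short pieces. This is very likely to cripple targeting. Native HLA-A is mostly translocated and cleaved, so 90% uncleaved protein is just what a broken signal would produce. Empty-vector and actin controls cannot reveal this.

The band fraction is also not a failure rate, because it depends on how long each form survives. MG-132 enriches the unstable precursor, but this is secondary: if the cleaved band is unchanged, roughly 64% would still be uncleaved with solvent.

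She should report that this construct accumulates mainly as an uncleaved, probably cytosolic protein whose clearance is sensitive to MG-132, and that it gives no estimate of normal HLA-A entry efficiency. She should rebuild it with an intact signal sequence, using Flag alone or adding a small N-terminal tag validated against the Flag-only version. A short pulse label with MG-132, scored for glycosylation or protease protection, would then estimate the fraction entering the ER.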